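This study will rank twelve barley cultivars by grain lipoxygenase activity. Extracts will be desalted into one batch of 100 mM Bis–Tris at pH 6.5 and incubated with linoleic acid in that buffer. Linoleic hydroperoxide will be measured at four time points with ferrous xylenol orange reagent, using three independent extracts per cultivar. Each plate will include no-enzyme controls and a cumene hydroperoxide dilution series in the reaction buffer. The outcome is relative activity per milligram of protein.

Separate calibrations are needed when samples reach this reagent in different buffers or at different pH values, because color yield can then vary despite the excess acid. Comparisons between different hydroperoxide products also need correction. Here, all extracts and standards are in one batch of Bis–Tris at pH 6.5, and every reaction yields linoleic hydroperoxide. One standard curve will therefore serve all cultivars on a plate.

We will combine 30 µL of each sample, control or standard with 150 µL of fresh reagent and record absorbance at 570 nm after 15 minutes at room temperature. The slope will be fitted over the linear portion of the standards. Samples above that portion will be diluted in reaction buffer and measured again.

Concentration will equal the sample's absorbance minus its control's absorbance, divided by the common slope and adjusted for any dilution. Initial rates will be normalized to protein and compared by analysis of variance, with independent extracts as replicates. Results will be stated in cumene hydroperoxide equivalents, since conversion to actual product would rescale all cultivars equally and preserve their order.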